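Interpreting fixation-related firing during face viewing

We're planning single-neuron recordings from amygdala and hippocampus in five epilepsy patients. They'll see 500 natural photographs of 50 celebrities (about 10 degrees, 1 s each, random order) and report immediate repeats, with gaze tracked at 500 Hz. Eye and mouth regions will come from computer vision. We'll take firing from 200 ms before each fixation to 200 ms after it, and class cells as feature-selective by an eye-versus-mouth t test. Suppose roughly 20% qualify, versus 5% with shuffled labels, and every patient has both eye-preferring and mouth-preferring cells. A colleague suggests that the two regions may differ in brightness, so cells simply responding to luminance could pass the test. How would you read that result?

Fixation-related analysis asks whether a neuron fires differently depending on where gaze lands within a picture. On a 10-degree face, moving from the eyes to the mouth shifts gaze by roughly 3 or 4 degrees. The same photograph stays on the screen, so the total light reaching the eye barely changes, although the patch at the fovea does.

That local change would matter in the retina or early visual cortex, where receptive fields are small and responses depend strongly on local contrast. The amygdala and hippocampus lie many stages further on. Their visual input comes largely from temporal cortex, where neurons pool over wide areas and respond to faces and objects with considerable tolerance to lighting.

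For brightness to explain the result, about 15% of all the recorded cells, the excess over chance, would have to follow modest local luminance differences closely. That would be very surprising in these structures. The photographs also vary in lighting, skin tone, make-up, facial hair and visible teeth. An average eye–mouth difference may remain, but it will be an inconsistent signal acting on cells that are only weakly sensitive to it. Finding both preferences in every patient also argues against one shared effect, such as brighter patches raising firing, though that alone would not exclude cells with opposite luminance tuning. Brightness is too unlikely an explanation to change the reading.

I would conclude that a minority of amygdala and hippocampal neurons fire differently around eye and mouth fixations. The proportion is about four times the shuffled rate, and the effect does not rest on one patient. Report the 20% alongside the 5% baseline, with counts by patient, region and preference, bearing in mind that roughly a fifth to a quarter of the selected cells could have qualified by chance.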